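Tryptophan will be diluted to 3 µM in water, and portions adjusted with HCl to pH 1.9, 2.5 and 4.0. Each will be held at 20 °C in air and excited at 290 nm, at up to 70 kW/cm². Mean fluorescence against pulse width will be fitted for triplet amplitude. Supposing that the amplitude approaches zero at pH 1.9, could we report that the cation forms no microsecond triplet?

This inference reads the absence of a net change as the absence of a process, in a series that crosses a pKa. Near such a point, illumination can readily shift molecules between forms. If it enriches a brighter form while a dark state is filling, the two contributions offset each other.

Here, excitation probably strips the carboxyl proton from dim cations, giving brighter zwitterions that revert on much the same timescale as the triplet decays. A vanishing amplitude could thus appear with the triplet still present, and wouldn't support your claim.

Near pH 2 without buffer, tryptophan shows a rise in fluorescence over roughly 0.5–10 µs that can outweigh the triplet decay. HEPES or Tris at 40 mM renders it negligible, evidently by accelerating proton transfer, although neither would normally be chosen for this pH. Revise the protocol as follows.

1. Prepare every portion with 0.477 g of HEPES per 50 mL, titrating with HCl before bringing to volume.
2. At pH 1.9 and 70 kW/cm², run a series from 0 to 40 mM HEPES. Confirm that the rise disappears and the shape settles.
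3. Record the buffered samples at several irradiances, including a deoxygenated portion to make the triplet more prominent.
4. Fit with the fluorescence lifetime appropriate to each pH, and only then compare triplet formation.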